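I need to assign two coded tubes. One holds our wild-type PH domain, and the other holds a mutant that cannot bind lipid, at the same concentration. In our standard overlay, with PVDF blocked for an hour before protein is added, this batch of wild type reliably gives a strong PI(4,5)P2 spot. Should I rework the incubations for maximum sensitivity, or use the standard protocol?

You are coating a surface before asking a protein to find something small on it, and covered sites can make binding look poorer than it is. Some histidine-tagged proteins slip through nickel columns, for instance, possibly because their tags are concealed. In overlays, pre-blocking can dim or abolish a spot, perhaps by covering lipid head groups, and putting the dry membrane into blocker and protein together improves detection.

To mislead you, however, that loss would have to make the wild type look blank. You already know that it stays strong under these exact conditions, and masking cannot turn the mutant into a binder. You may lose some signal, but the assignment will be the same.

Use the standard protocol. Block two strips as usual, incubate one with each sample and image them together. The strong spot identifies the wild type.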